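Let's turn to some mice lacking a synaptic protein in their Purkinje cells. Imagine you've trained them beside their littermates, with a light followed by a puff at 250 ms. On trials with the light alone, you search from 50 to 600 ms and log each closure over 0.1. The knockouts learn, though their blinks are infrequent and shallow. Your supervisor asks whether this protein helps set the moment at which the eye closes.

Average those latencies straight away, and you could announce a timing defect in mice that merely learn badly. Eyelids fidget, some fidgets pass 0.1, and the fewer real blinks a mouse makes, the more the fidgets count.

The mean moves by the random fraction times the gap between the random and true means. Evenly scattered events in our window average 325 ms. Suppose a quarter of detections are random and true onset is 145 ms. You have just manufactured a 45 ms delay. Peaks get pulled as well, although those near the window's middle mostly gain scatter.

So plot each trial's size against its latency, and look for small events strewn along the bottom. Then put that size in your main model, for onset and again for peak: `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Use raw amplitudes, and check that the genotypes overlap.

Show the unadjusted answer too, because adjusting can conceal a real joint change in size and timing. Finally, raise the threshold above the fidgets, blind to genotype. Are big blinks of comparable size still late? Then you have evidence about timing.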